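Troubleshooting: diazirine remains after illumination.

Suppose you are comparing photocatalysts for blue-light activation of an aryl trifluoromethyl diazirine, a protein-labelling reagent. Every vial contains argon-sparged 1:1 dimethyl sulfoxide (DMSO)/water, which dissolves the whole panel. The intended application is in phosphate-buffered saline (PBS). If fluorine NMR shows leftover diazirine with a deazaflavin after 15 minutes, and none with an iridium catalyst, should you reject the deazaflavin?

Repeat the reaction in PBS before rejecting it. One deazaflavin leaves a little of this kind of diazirine after 15 minutes in half DMSO, yet consumes it all within roughly 5 minutes in PBS. A catalyst with that behaviour looks weaker in your screen than it would be in use.

1. Put 1 mL of PBS, pH 7.4, in each vial.
2. Add 10 µL each of 10 mM diazirine and 1 mM catalyst from DMSO stocks. That deazaflavin still reaches full conversion with the 2% DMSO these bring.
3. Prepare matching vials with a water-soluble iridium catalyst, and dark controls for both catalysts.
4. Seal the vials and sparge with argon for 10 minutes.
5. Expose them to a 30 W, 450 nm LED for 1, 2, 5 and 15 minutes. Finished reactions all look alike, so keep the short exposures.
6. In each ¹⁹F NMR spectrum, divide the diazirine integral by that of an internal standard. Conversion is 1 minus the illuminated ratio divided by the dark ratio.
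7. Rank on the PBS values alone. Poor conversion here counts against the catalyst, and some closely related deazaflavins do convert less than half.
8. Try the leaders on protein. Water-soluble iridium labels albumin more strongly than the deazaflavin described above, although both give full conversion in PBS.

A reader asks, "Do we actually know why the solvent makes that difference?"

We know part of it. Under illumination in DMSO/water, that deazaflavin oxidises DMSO to dimethyl sulfone, and it decomposes more than it does in PBS. The oxidation probably speeds the loss of catalyst and so cuts conversion, but the missing buffer or the changed polarity could also play a part. Testing in PBS deals with all three possibilities, so keep or reject your catalyst on its performance there.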